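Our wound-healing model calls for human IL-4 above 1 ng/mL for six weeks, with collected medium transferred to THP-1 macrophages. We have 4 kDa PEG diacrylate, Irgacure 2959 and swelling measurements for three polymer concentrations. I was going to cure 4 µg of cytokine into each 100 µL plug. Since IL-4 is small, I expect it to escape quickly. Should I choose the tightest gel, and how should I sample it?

The larger risk is that hardly any IL-4 will emerge. Photocuring at 40 µg/mL can cost nearly the entire detectable dose, probably through radical damage or tethering. Load finished plugs instead, and let charge provide the retention.

1. Dissolve 0.5% w/v Irgacure in PBS at 70 °C in darkness. Once it is cool, add 10% polymer and 5% 3-sulfopropyl acrylate potassium salt, which attracts positively charged IL-4.
2. Illuminate at 365 nm for ten minutes with oxygen excluded.
3. Wash each plug in 5 mL PBS for five days at 37 °C, then sterilise and rinse three times.
4. Offer 1 µg IL-4 in 500 µL for 24 hours at 37 °C. Subtract what remains to find uptake, correcting with a gel-free tube.
5. Transfer to 2 mL serum-containing medium. Exchange it at 2, 4 and 6 hours, daily through day five, then every two to five days.

Compare every ELISA reading with your threshold. Adjust the soak for dose and the charged monomer for duration. Support for this approach is narrow, so confirm late activity by CCL18 induction against matched fresh IL-4 and blank-plug medium.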